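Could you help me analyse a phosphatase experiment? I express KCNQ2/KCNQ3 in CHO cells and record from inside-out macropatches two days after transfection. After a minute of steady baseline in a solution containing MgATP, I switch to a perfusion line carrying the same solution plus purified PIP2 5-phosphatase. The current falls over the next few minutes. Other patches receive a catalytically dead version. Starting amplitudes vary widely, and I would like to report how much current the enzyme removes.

Most people would first divide each patch's final current by its starting current, and here that is the right analysis.

That ratio becomes misleading when cells express a recruitable phosphatase such as Pseudojanin. The enzyme works before rapamycin arrives and, with its anchor, can nearly silence a sensitive channel in advance. Experience with this is mixed, so anyone using that system should compare uninduced current density with phosphatase-dead controls. Your enzyme, however, arrives through the perfusion line after the baseline has been recorded. It cannot have altered your denominator.

You can proceed in the ordinary way.

1. Apply the same seal and baseline stability criteria to both groups, without considering how strongly a patch responded.
2. Subtract leak consistently and measure current at the same voltage and point in every sweep.
3. Average the last few sweeps before the solution switch to obtain the starting current.
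4. Average the same number of sweeps at a fixed time after the switch, using that interval for every patch.
5. Calculate fraction remaining = current after / current before. This removes the variation caused by patches containing different numbers of channels.
6. Do the same for the dead-enzyme patches, which account for rundown and the effects of changing solution.
7. Calculate enzyme-dependent inhibition = 1 − (mean active-enzyme fraction / mean dead-enzyme fraction). Give a confidence interval, counting each patch once.

Show the individual ratios and both average time courses, and state the enzyme concentration and exposure time. If the current is still falling at your chosen time, describe the value as inhibition at that time, since the final effect may be larger.

A greater decline with active enzyme supports the reading that these channels need PIP2. You need no additional expression groups to justify your normalisation.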